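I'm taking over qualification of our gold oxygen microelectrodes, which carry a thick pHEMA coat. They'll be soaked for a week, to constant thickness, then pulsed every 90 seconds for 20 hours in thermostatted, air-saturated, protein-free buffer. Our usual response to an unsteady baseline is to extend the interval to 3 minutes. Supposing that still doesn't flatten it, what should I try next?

Gel swelling is the obvious suspect, but these coats will already have stopped swelling. What remains on either schedule is hundreds of active interrogations. If each leaves a permanent mark on the probe, their total matters, however complete the recovery between them seems.

Doubling the interval only takes me from 800 pulses to 400. I could see continued drift, decide that timing is irrelevant, and discard usable electrodes.

Platinum under thick pHEMA gains about 65% in current magnitude per day at 2-minute intervals, versus 3% hourly, perhaps through changes to the polymer. For gold, a similar rise is only my suspicion. So next I'll cut the count sharply: three fresh sensors read hourly beside three read every 3 minutes, for all 20 hours. If pulses are responsible, the hourly group should be much flatter, with a similar percentage gain per pulse. I'll then cap each run at our drift tolerance divided by that gain.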